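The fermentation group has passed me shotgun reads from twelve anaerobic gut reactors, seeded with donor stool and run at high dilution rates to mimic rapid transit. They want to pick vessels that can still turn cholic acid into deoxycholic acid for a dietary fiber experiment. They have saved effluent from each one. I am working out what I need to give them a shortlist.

Ordinarily I would total the bai hits, but baiA, baiB, baiCD, baiF and baiH can all register in short bowel stool with scarcely any product. These reactors might behave likewise.

So I will shortlist on baiE, taking baiG or baiI as backing without rejecting vessels that lack them. I need references well beyond Clostridium scindens, including Oscillospiraceae and Eubacterium sp. c-25, before believing a negative. Looser matching alone invites baiE lookalikes from outside complete operons. This is unproven for reactors, so I will have some effluent tested for deoxycholic acid.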